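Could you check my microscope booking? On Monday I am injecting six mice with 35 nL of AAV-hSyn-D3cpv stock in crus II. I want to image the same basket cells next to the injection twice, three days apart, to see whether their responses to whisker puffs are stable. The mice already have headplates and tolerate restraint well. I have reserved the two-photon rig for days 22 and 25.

Your signals will come from cells that accumulate indicator very quickly. They are bright by days 3–4, but may degenerate after about day 6, so your booking could miss them entirely. Intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) extends that to roughly day 12. Use it, aim to finish by day 10, and subtract your three-day gap to get a latest start of day 7. Rebook for days 5 and 8. These limits rest on little evidence, so check a pilot mouse repeatedly for beaded axons.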